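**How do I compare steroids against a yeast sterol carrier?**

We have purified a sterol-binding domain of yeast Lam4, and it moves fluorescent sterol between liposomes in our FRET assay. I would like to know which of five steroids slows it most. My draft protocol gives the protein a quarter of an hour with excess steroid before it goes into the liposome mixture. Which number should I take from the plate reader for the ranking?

**Best answer**

Most people would take the initial slope, but your protocol could make that misleading. Related Aster domains, when preloaded with steroid, start almost inactive and then transfer rapidly after a dose-dependent delay, probably because the membranes absorb the steroid. A partial inhibitor then looks like a complete blocker. Lam4 may behave differently, so check directly.

Run two mixing orders with matching final protein, steroid, lipid and solvent. Keep your draft order for one. For the other, give the steroid two minutes with the liposomes and add Lam4 last. Read several doses every ten seconds for ten minutes, or longer if any curve is flat or accelerating.

A delay that disappears with protein added last points to redistribution. If it remains, extend the steroid's time with the liposomes until the curves stop changing.

Rank the steroids using the protein-last curves that have no delay. Normalize to baseline, subtract protein-free slopes from initial slopes to obtain v, and calculate 1 − v(steroid)/v(vehicle). Even your best compound may leave considerable activity.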